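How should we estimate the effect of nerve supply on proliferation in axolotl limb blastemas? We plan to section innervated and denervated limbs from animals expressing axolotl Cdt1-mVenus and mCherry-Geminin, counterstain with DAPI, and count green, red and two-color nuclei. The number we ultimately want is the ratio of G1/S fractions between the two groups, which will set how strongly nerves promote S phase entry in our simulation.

Begin with what produces a two-color nucleus. In cultured axolotl cells, this reporter does so at G1/S and again from G2/M through mitosis. Call the fractions of all nuclei in those windows a and b. The double-positive fraction is then d = a + b, and a ratio of d values can change even when a does not.

Whether b is zero in blastemas is unconfirmed, and labs report different results, so inspect the DAPI. Red-only early mitoses, together with near-G1 DNA in double-positives, let you take a = d. Two-color early mitoses, or double-positives with twice the DNA of green nuclei, mean that you need a second measurement.

Assume that G2/M cells have recently replicated DNA and G1/S cells have not detectably started. An EdU pulse spanning G2 plus M then marks only the former. Try 24 hours, lengthening it if mitoses are unlabeled. Labeled double-positives are probable G2/M, and if u is the unlabeled share of double-positives, a = d × u.

Give your simulation (d × u) for innervated limbs divided by (d × u) for denervated limbs.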